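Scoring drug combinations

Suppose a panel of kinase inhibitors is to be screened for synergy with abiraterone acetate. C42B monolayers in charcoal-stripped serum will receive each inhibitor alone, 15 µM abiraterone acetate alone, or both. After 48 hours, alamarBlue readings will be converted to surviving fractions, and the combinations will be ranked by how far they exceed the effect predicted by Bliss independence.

A synergy score inherits any error in its single-agent values. Here, abiraterone acetate increases alamarBlue fluorescence while DNA and ATP remain flat or decline slightly. Its apparent surviving fraction thus exceeds one without any gain in cells. An inhibitor that merely removed this surplus signal could score as synergistic. Drug-only blanks give no warning, because the increase requires cells.

Use PicoGreen DNA as the endpoint. For every treatment, calculate f = treated DNA ÷ vehicle DNA, after background subtraction. The Bliss prediction is f(inhibitor) × f(abiraterone acetate). Subtract the observed combination fraction from this prediction, and treat positive differences as candidate synergy.

Retest candidates with CellTiter-Glo on separate plates. Like DNA, ATP is free of the false increase with abiraterone acetate, although neither can yet be assumed to equal a direct count under these conditions. Count cells for the leading hits.

Avoid applying a single correction factor to the alamarBlue values, since partner compounds might alter the surplus. Rank the screen on DNA, and advance the combinations that ATP and counts support.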